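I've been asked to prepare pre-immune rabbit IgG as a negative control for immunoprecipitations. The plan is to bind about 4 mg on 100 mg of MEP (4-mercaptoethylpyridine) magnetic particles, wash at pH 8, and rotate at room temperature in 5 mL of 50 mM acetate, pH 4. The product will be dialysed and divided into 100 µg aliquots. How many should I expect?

Forty would assume complete release. But this is a single equilibration between a lot of surface and a little weak buffer. Such a step ends when binding and release balance, however much is still attached, so I can't borrow the recovery that a flowing column would give.

I'll be at 20 mg/mL, where this eluent can bring off less than a fifth. That means fewer than eight aliquots, and promising forty could leave our experiments without controls.

My instinct is to add acid, yet pH 3.5 may be no improvement. With MEP this concentrated, the acetate strength and particle density can matter more. Using 0.5 M at pH 4 could give about thirty aliquots, probably thanks to firmer buffering or the extra salt. About a quarter of the protein would then be contaminants, so I mustn't count IgG by absorbance.

Other labs get mixed results, so I'll quote no number until I've tried 0.05 to 1 M acetate on small portions, for ten minutes each at 20 mg/mL. I'll read IgG by ELISA, check albumin on a gel, and settle on the mildest buffer that supplies enough.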